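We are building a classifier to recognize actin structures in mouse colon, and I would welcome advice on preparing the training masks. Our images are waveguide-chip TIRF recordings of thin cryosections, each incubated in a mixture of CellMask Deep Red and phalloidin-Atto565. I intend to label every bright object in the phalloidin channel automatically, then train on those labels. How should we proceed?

Replace the training images first, or your classifier may learn to call deposits actin. Using CellMask alongside phalloidin creates intense spots on waveguides, with either Atto565 or Atto647N. Prepare neighboring sections on different chips, keep the two stains apart, and build masks from those given phalloidin without membrane dye. If you must reuse old images, retain anatomically sensible structures and mask out scattered dense spots as probable co-staining artifacts. Support for this is only qualitative, so verify it by imaging phalloidin with and without CellMask at identical settings.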